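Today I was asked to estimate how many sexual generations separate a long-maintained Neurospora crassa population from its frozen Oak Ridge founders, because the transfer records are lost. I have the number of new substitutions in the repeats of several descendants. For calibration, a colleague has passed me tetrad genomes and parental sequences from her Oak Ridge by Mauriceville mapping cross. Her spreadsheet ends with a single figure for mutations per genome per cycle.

My answer will be accumulated substitutions divided by a rate, so I need to know whose rate that figure describes. Mauriceville (FGSC2225) has a defective rid gene and performs little repeat-induced point mutation (RIP). Because RIP happens while the parental nuclei are still separate, I cannot treat the cross as one unit, and Oak Ridge does not rescue this partner. I should expect a few mutations on one side and over a hundred on the other. Their mean would make my population look about twice as old as it is.

I will return to the calls, count each 2:2 mutation once per ascus, and identify its parent from neighbouring polymorphisms. For each parent I will check rid and look for strand-biased clusters of C-to-T or G-to-A changes. Then I will divide the Oak Ridge count in repeats by my recovery of simulated mutations there, and by the number of asci. That is the calibration for these founders. Mauriceville gets its own line and stays out of the clock.

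One cross is thin support, so I will call the age approximate until further proficient crosses agree.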